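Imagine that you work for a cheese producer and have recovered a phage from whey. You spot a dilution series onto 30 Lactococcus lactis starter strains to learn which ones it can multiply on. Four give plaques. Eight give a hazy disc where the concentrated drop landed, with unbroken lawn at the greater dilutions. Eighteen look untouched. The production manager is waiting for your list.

Where do those eight belong? For now, you must write "undetermined". A plaque takes repeated rounds of infection, spreading before the lawn matures, and a phage can lose that race while still making offspring. Yet a bacteriocin or an abortive infection could leave the same haze.

So ask whether phage numbers go up. Give each strain, growing exponentially in broth, about 0.1 phage per cell. That small dose limits lysis from without and lets offspring stand out. Titrate immediately, incubate for 24 hours under conditions suiting lactococci, usually 30 °C, and titrate again. Always remove the cells and count on the propagation strain, where plaques can form. Alongside, run phage without bacteria, phage with its usual host, and each starter without phage.

Take log10 of final over starting titre, using duplicates in at least two independent experiments. A repeatable increase beyond counting error and any change without bacteria identifies a host. Otherwise, report that you detected no amplification under these conditions. There is too little evidence to predict how many starters will qualify, so test all eight.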